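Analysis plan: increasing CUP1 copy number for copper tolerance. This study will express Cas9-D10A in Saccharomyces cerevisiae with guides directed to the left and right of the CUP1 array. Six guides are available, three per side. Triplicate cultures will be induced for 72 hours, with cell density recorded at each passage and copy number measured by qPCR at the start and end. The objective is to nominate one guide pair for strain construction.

Pairs will not be nominated by adding solo rates, because two strong nicks can be subadditive or fail, while a nearly inactive guide can multiply a strong partner's effect. Each guide will first be graded alone at its final position, as copies gained per generation, against a no-guide control. The strongest will then be tested with a moderate opposite-flank partner, at roughly a third to half its rate, and with a weak one. Because no optimal ratio is established, the pair with the highest measured absolute gain will be nominated.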